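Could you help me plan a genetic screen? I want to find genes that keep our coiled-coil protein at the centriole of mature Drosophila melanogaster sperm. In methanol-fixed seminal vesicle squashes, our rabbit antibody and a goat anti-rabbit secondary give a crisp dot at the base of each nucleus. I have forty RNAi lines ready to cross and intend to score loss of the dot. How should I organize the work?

Before crossing anything, establish that the dot depends on your protein. Most goat and donkey IgG secondaries mark that position in mature sperm even without a primary, so a real hit could keep its dot and be discarded.

1. Replace the goat reagent with an anti-rabbit alpaca VHH nanobody or chicken IgY conjugate. These formats appear to spare the region, although few products have been checked.
2. Apply the replacement alone to mature sperm, using the screen's incubation and exposure settings. Accept only a dilution that leaves the nuclear base blank. Spermatocytes and early spermatids cannot serve here, because they can look clean with an unsuitable secondary.
3. Your rabbit primary is also whole IgG, so run nonimmune rabbit IgG at the same concentration. If that produces a dot, move to a tagged protein or a directly labeled chicken primary.
4. Confirm that the signal disappears in sperm lacking your protein.

If a specific dot remains, set up the crosses and score them blind, with control males and secondary-only mature sperm in every batch.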